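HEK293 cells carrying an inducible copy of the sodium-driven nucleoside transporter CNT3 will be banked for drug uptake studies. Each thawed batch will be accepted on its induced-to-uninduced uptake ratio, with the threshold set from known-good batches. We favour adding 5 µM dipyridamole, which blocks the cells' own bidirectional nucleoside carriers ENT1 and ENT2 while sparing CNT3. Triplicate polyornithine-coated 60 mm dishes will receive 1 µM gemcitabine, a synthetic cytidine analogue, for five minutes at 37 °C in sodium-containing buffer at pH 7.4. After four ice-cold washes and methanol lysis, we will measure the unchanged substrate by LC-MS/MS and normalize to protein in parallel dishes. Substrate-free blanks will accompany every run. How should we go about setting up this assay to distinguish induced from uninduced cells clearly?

The ratio will be clear if uninduced cells hold little gemcitabine and induced cells retain what CNT3 brings in. Native ENT1 and ENT2 could spoil both, admitting drug to uninduced cells and letting accumulated drug escape from induced ones. Dipyridamole at 5 µM should largely block both routes. Meanwhile, CNT3 couples uptake to two sodium ions, so a tenfold sodium gradient can support a hundredfold accumulation even before we count membrane voltage. The inhibitor should therefore widen the separation.

Could something else supply the measured signal? Cells contain natural nucleosides, but gemcitabine is synthetic and differs in mass from cytidine and deoxycytidine, and our blanks would reveal interference. Leftover uptake buffer could raise both readings, but even a modest twentyfold dilution per wash gives 160,000-fold over four washes. Cold slows efflux during those washes, and polyornithine helps keep the cells attached.

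Metabolism could conceal uptake, because phosphorylated or deaminated gemcitabine escapes an assay for the unchanged drug. Some conversion will occur, but five minutes is short, HEK293 cells have little cytidine deaminase, and deoxycytidine kinase has limited capacity compared with an overexpressed transporter. Conversion also removes drug from uninduced cells, so it need not shrink the ratio. Sensitivity should be ample, since a few microlitres of cell water at just 1 µM holds a few picomoles, well within reach of LC-MS/MS.

Leaky CNT3 expression could raise uninduced uptake, especially with efflux blocked. However, the threshold comes from known-good batches carrying the same construct, so ordinary leak is already included, and a batch with much more leak or weaker induction would rightly score lower.

I am fairly confident that the assay will separate induced from uninduced cells clearly as designed. We should go ahead with 5 µM dipyridamole in both groups, the five-minute exposure to 1 µM gemcitabine, and the planned washes, blanks and protein normalization, then set the acceptance threshold from the known-good batches.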